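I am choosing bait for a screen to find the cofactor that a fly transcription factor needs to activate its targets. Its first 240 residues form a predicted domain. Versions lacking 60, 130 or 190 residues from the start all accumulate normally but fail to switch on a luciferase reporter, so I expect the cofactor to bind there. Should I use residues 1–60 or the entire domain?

First delete all 240 residues, trying a few endpoints in the following linker, and test what remains on your reporter. Each existing construct retains a broken domain, which could disable an otherwise working protein without lowering its abundance. Activity can return once that fragment is gone, so three overlapping failures do not locate a cofactor site.

Compare against full-length protein and empty vector. Reproducible signal above background means activation can occur without the domain, and either bait could miss your cofactor. If complete deletions stay silent yet still enter the nucleus and bind DNA, screen with the whole domain.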